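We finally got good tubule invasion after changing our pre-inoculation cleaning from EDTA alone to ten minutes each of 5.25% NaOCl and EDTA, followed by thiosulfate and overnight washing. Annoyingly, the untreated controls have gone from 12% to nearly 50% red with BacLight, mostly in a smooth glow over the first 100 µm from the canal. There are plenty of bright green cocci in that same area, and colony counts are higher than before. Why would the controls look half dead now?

Most likely you're measuring stained dentin, and the bacteria are fine. NaOCl degrades collagen, EDTA compounds the erosion, and the porous matrix probably retains propidium iodide. Thiosulfate and washing can't reverse that damage. Dead cocci appear as discrete red dots, whereas stained dentin gives a smooth band that fades with depth. The bright green cells and higher counts support that.

To check, put sterile blocks through the old and new cleaning and image them stained and unstained at your usual settings. A band only after staining means dye retention. A band even unstained means autofluorescence, which calls for a narrower red window and lower gain. If all are dark, suspect extracellular DNA from the heavier biofilm, and see whether DNase I before staining removes the haze from an infected specimen.

For dye retention, drop the NaOCl, since even shorter exposures may leave background. Use sonically activated 17% EDTA for the shortest time that opens the tubules, keep the wash, and confirm that invasion holds. Rinse three times in saline after staining and try halving the propidium iodide, checking that a killed control still turns red. If invasion drops, centrifuge the bacteria in or incubate longer.

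Your existing images may be usable if they aren't saturated. Subtract local background and count only bacteria-sized objects inside tubules, applying the same settings to every group and checking that the sterile blocks score almost no dead cells. Reanalyze the treated specimens too, because the same glow would exaggerate their killing. If cells and glow can't be separated, report the fluorescence as confounded and rely on colony counts.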